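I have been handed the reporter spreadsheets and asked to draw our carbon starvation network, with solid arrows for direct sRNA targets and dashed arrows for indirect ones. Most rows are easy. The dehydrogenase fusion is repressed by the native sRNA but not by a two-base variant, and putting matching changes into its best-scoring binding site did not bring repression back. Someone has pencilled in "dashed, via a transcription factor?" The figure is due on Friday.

I can't assign that arrow yet. Those sRNA bases might pair twice on this message, in which case we broke two duplexes and mended one. I'll mask the best hit and search the leader and early codons against the 10–15 sRNA nucleotides around the mutation, keeping weak and wobble matches. If another site appears, I need reporters compensated at each site and at both, tested with both sRNAs against their own empty-vector controls. A specificity switch, even if only in the double, earns a solid arrow. Until then I'll label it unresolved.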